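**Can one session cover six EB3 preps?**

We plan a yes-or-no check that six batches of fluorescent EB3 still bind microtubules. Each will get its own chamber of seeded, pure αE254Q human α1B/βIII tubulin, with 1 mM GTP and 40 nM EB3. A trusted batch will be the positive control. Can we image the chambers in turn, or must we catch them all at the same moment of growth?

**Best answer**

A polymer made wholly from one mutant invites caution, since repetition probably enlarges small structural faults. This one outgrows wild type and bends, so anyone treating it as a native cap should switch to roughly one part Q to four parts αE254N.

Your yes-or-no test, however, needs only microtubules that persist and bind EB3 along their length. Pure Q of these isotypes is known to do both. It retains GTP, so there is no fleeting comet to catch. Keep it, image the chambers in turn at the same settings, and score each beside your trusted batch.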